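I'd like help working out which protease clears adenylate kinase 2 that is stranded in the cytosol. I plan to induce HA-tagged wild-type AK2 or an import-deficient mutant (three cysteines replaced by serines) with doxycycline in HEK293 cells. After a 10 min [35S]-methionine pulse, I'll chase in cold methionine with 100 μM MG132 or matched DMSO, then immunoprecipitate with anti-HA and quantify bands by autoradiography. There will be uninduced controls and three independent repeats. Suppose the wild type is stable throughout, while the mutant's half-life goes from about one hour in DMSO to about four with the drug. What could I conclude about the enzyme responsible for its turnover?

A pulse-chase follows protein that has already been made, so the longer half-life reflects slower loss of the labelled mutant. Going from one hour to four means that the rate has fallen by about 75%. The stable wild type fits with import protecting AK2, although the cysteine substitutions could also destabilise its fold.

Naming the enzyme depends on how selective the drug is. MG132 is a peptide aldehyde that inhibits calpains and lysosomal cysteine cathepsins as well as the proteasome. At 100 μM, roughly ten times a usual working dose, you should expect all of these to be affected. Calpains share the cytosol with the stranded protein, and cathepsins could reach it through autophagy. Rapid turnover of a mislocalised protein makes the proteasome the best candidate, but your DMSO and uninduced controls cannot distinguish these routes.

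To separate them, repeat the chase with a selective proteasome inhibitor, such as epoxomicin at about 1 μM. In parallel, use E-64d to block calpains and cysteine cathepsins, and bafilomycin A1 to block lysosomal degradation. Stabilisation by epoxomicin, with little effect from the other two, would justify assigning the turnover to the proteasome.

From the experiment as planned, you could conclude that most of the mutant's turnover depends on an MG132-sensitive activity. That is probably the proteasome, but this result alone would not identify it.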